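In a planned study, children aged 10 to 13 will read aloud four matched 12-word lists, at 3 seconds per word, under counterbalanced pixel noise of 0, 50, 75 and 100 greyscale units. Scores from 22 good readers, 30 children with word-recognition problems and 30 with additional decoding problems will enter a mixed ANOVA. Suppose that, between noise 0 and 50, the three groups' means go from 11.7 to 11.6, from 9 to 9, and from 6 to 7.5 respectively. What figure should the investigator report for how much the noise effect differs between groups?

The quantity you want is a difference between changes. From noise 0 to 50, good readers change by −0.1 words, children with word-recognition problems by 0, and children with additional decoding problems by +1.5.

The main concern is that good readers, at 11.7 out of 12, can gain only 0.3 words. A real benefit could be hidden, and their compressed, skewed scores will strain the ANOVA's assumptions. For that to explain the whole pattern, though, noise would have to help all groups similarly, with the ceiling concealing it. The word-recognition group starts at 9, has three words of headroom, and gains nothing. Good readers also show no movement towards 12. The ceiling therefore limits what you can say about good readers, but the interaction is there without them.

A related worry is that a word gained near 6 may not be equivalent to a word gained near 9. On a log-odds scale, however, the decoding group's move from 50% to 62.5% is about 0.5. The same benefit would take the word-recognition group from 9 to about 10, whereas it stays at 9. Rescaling does not remove the difference.

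I would report that the noise benefit was 1.5 words out of 12, or 12.5 percentage points, greater in children with additional decoding problems than in those with word-recognition problems alone. The corresponding contrast with good readers is 1.6 words, with a note that they were near ceiling, and the other two groups differ by just 0.1. The 95% interval for the main contrast is approximately 1.5 ± 0.52 times the pooled SD of those two groups' individual change scores. Partial eta squared cannot be obtained from these means, since the full interaction also needs the variances and the results at 75 and 100.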